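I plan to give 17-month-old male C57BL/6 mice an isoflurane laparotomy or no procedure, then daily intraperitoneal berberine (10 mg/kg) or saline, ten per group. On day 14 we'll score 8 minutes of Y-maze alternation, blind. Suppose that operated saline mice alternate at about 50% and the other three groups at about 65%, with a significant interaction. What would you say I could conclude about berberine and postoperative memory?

I'm picturing the fortnight as one of these old mice lives it. He goes under isoflurane, wakes with a sore abdomen, and is then picked up and injected daily. The anaesthetic clears within hours, and the wound is largely healed by day 14. Injection stress is shared by all four groups. When he enters the maze, he chooses between two arms at each turn, and favouring the less recently visited one requires a short-lived memory. About 65% is ordinary performance, while 50% is roughly chance.

I wonder first whether he is simply too sore or sluggish to explore, with berberine relieving that. Alternation is a proportion of choices, so moving less does not itself pull it to chance. He would need to make very few entries or adopt a markedly different pattern of movement. Two weeks after a simple laparotomy, with eight minutes to explore, that seems unlikely, and arm-entry counts from the same sessions will show it.

I also wonder whether he is feeling his latest dose, since berberine can reduce activity. But unoperated mice receive it too and still alternate at 65%, which argues against either appreciable sedation or a general boost in the score. Because dosing continues up to testing, I can't separate prevention of the deficit from its ongoing suppression, though either would be a benefit.

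I would conclude that daily berberine at 10 mg/kg prevented or offset the day-14 deficit in spontaneous alternation after laparotomy under isoflurane in aged male mice, with no evident effect in unoperated animals. The interaction supports that reading, and it is reasonable evidence of preserved postoperative spatial working memory. I'd report arm entries alongside it, and keep the claim to anaesthesia and surgery combined, without extending it to long-term memory, a mechanism or benefit after dosing stops.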